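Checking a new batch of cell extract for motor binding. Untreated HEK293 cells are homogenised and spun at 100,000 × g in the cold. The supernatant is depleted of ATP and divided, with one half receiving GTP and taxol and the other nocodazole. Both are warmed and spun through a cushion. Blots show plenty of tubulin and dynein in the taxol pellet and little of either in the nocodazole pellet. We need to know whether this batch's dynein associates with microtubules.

1. Establish what could hold dynein besides microtubules. When living cells receive nocodazole and are then extracted on the dish, dynein, dynactin, BICD2 and LIS1 can rise as tubulin falls, apparently because the retained nuclear envelope recruits them. Here, the first spin removed nuclei before any drug was added. That route is absent, so the ordinary pellet comparison applies.
2. Load matching proportions of input, supernatant and pellet, so that you can account for the protein in each half.
3. Quantify unsaturated bands and calculate pellet/(pellet + supernatant) for tubulin. A high value with taxol and a low one with nocodazole confirm that the tubes differ in polymer content.
4. Repeat the calculation for dynein, then subtract the nocodazole value from the taxol value. The nocodazole tube estimates how much sediments without microtubules, so the difference is the microtubule-dependent fraction.
5. Record the batch as positive, because dynein follows polymer into the pellet. Describe this as association, since a crude extract contains partners that may contribute to binding.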